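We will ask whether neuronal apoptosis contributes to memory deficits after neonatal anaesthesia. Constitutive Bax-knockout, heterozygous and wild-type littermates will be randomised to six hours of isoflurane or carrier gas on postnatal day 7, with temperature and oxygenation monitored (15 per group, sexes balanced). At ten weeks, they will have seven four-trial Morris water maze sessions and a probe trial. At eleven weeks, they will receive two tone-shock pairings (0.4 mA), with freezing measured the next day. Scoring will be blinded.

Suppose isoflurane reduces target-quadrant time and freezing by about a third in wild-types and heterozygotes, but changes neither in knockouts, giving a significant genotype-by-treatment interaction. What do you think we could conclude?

I start with what the interaction assumes. Comparing each genotype with its own carrier-gas group cancels baseline differences only if the tasks remain equally able to reveal damage in every genotype.

That is doubtful here. Constitutive Bax deletion blocks much normal developmental neuron death, as well as the culling of adult-born dentate granule cells. These mice reach testing with surplus neurons and altered hippocampal circuits, and their spatial learning, activity and fear responses may well be abnormal without anaesthesia. How much impairment would matter? If wild-types spend roughly 40% of the probe in the target quadrant, losing a third brings them to about 27%, almost the 25% chance level. A knockout impaired only as much as an exposed wild-type would therefore have nothing left to lose. Two mild shocks could similarly leave poor learners with little freezing. Both tasks could then yield a significant interaction without any protection, and I consider that a substantial possibility. The heterozygotes cannot settle it, since they retain much of their developmental apoptosis.

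I also wonder whether swimming ability or shock sensitivity differs. Swim speed, visible-platform performance, shock reactions and pre-tone freezing would expose differences large enough to matter, but I am more concerned about learning itself.

I would conclude that isoflurane impairs performance in mice carrying Bax, but the interaction alone does not show that apoptosis is responsible. I would first examine the carrier-gas knockouts, expecting that they may already perform poorly. If they lack a clear quadrant preference or conditioned freezing, their unchanged scores are uninformative. If both knockout groups learn as well as unexposed wild-types, the result supports a Bax-dependent contribution. A cleaner test would restrict Bax suppression to the period around exposure, confirm that apoptosis is prevented, and show that unexposed animals still learn normally.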